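Leaving out ATP abolishes the fast gel band in an LC3B lipid-attachment assay, which I would have found reassuring. But that band can contain both lipid-linked protein and a soluble intermediate, and both need ATP. It takes pelleting the membranes to tell them apart.

My reading on plant gene replacement has a similar catch. Donor DNA that lands in the wrong place can give the same junction PCR band as a true replacement, so counting bands overstates success, and progeny must be tested. In both cases, two origins give one size, and the hoped-for origin gets the credit.

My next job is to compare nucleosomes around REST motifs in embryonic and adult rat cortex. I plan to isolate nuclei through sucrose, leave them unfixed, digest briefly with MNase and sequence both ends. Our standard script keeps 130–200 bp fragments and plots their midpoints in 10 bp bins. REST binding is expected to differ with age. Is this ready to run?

That script is effectively scoring a band. My unwanted contributor would be the REST complex, since bound sites in cultured cells can give 122–137 bp fragments. I could report extra nucleosomes at whichever age simply has more REST bound. With labs reporting different things, I can only suspect this in cortex.

I'll add a plot of length against motif distance for the more strongly bound age, and use it to adjust two windows: 162–188 bp for flanking nucleosomes and 122–137 bp for the centre. The 138–161 bp class stays out. Both ages get the same limits and comparable digestion. My independent test of identity will be ChIP, for REST at each age and for H3 after light and heavier digestion.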